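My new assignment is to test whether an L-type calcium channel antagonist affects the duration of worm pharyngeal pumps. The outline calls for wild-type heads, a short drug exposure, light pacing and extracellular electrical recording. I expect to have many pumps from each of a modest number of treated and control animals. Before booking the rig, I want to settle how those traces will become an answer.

My main decision is where a pump ends. With nemadipine-A, paced wild-type contractions run about a third longer on video, while the conventional E-to-R interval in briefly treated heads can stay flat. Perhaps that is because R marks only corpus repolarization, or perhaps the treatment is too weak. There is some limited support for measuring to r, the terminal bulb's later spike. Since labs disagree, I need to check my own data.

I'll pace at 1 Hz, because fast pacing shrinks nemadipine-A's effect, and drop the first five pumps. With the files coded, I'll mark E, R and r by hand on the same pumps. An indistinct r stays missing, never replaced by R, and I'll report each group's scorable fraction. Then I'll compare per-animal E-to-R and R-to-r using two-sided tests.

If r is often unreadable, I'll film the grinder or restrict my claim to E-to-R. Otherwise, a shift in R-to-r means reporting E-to-r too, and a steady R-to-r means keeping E-to-R. If neither interval moves, I'll try a stronger or longer treatment.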